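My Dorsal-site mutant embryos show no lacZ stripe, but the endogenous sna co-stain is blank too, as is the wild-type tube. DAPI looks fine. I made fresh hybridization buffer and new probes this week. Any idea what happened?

The in situ failed, so this says nothing about your Dorsal sites yet. My best bet is the new probes, through poor transcription, RNase, missing labeled nucleotide or the wrong polymerase giving sense strands. Run them on a gel, then spot dilutions on nylon beside an old probe and detect with your antibody. A faint band or low smear (unless you hydrolyzed them) means remaking them with fresh reagents, while good RNA without a spot points to labeling. Check orientation on the map, because sense probes pass both tests.

Next is the hybridization buffer. Too little salt or too much formamide prevents binding, so remake it with 50% deionized formamide, 5x SSC, 100 µg/ml salmon sperm DNA, 50 µg/ml heparin and 0.1% Tween 20, and hybridize at about 55°C.

A shared detection reagent is third, and you should replace it if the old probe's spot is blank too. Azide will kill HRP if you use tyramide.

The decisive test is wild-type embryos with proven and new sna probe, each in fresh buffer and old or borrowed buffer. If all four fail and detection works, fix a new collection, since good DAPI doesn't show that the RNA survived. Keep your remaining mutants in methanol at minus 20°C until sna works again.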